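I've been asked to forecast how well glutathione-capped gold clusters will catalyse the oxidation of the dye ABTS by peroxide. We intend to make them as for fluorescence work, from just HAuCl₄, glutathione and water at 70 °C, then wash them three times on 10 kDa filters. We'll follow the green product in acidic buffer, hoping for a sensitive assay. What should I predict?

Free glutathione could bleach the product, but the washes should remove it.

Less obviously, we're changing what we ask of the material while leaving its manufacture alone. Choices that served the old application then become untested assumptions, and can cap performance without producing any visible defect.

One such choice is letting the clusters grow at about pH 2. With another dye, tetramethylbenzidine (TMB), that gives roughly a thirtieth of the activity of clusters grown at pH 10, despite comparable size and ligand content. Altered gold oxidation state or ligand bonding might be responsible. ABTS differs in charge, so I can't assume the same ratio, or even the same preference. My tentative forecast is a weaker signal than we could achieve, which we might wrongly attribute to the dye.

I'll test that with 1 mL syntheses, one untouched and others taken to pH 7 and pH 10 with NaOH before the 24 hours of heating. About seven equivalents per gold should reach 10. After washing, I'll compare initial ABTS rates at equal gold, subtracting blanks and holding the acidic assay buffer constant. TMB at pH 3 will be my positive control, where the pH 10 batch should far outpace the untouched one.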